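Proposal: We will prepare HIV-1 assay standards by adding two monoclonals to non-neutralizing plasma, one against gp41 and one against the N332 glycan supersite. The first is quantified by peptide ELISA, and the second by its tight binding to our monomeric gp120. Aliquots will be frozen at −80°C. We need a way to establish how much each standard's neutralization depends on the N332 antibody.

Review: The usual choice is adsorption on gp120, which asks a loose subunit to represent a whole assembly. That misleads when a binder needs contacts or a shape that the subunit lacks. In plasma from infected donors, N332 activity can survive adsorption, possibly for this reason. Laboratories differ on how often, so such samples need checking against glycan knockouts.

Your standards, however, contain just one N332 antibody, and you already measure it by its tight binding to this very monomer. The base plasma contributes no unknown neutralizers that could escape capture.

Use ordinary adsorption, then. Run three or four rounds on that gp120 beside a blank-bead control, and divide the control's 50% neutralization titer by the treated sample's. Count a ratio above two as an N332 contribution, and assign the remaining activity to the gp41 antibody.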